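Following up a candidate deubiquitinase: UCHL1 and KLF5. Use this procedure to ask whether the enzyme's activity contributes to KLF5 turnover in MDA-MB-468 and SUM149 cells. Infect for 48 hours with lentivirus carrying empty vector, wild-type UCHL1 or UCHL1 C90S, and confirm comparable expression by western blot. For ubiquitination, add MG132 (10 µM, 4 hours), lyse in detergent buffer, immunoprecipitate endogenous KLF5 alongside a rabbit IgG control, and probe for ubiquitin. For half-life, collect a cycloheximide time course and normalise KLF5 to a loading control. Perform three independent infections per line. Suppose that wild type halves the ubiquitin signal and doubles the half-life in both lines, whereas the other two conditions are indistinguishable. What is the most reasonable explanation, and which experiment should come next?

Let's start with the rates. If we take a rough KLF5 half-life of one to two hours, doubling it lowers the degradation constant from about 0.35–0.7 to 0.17–0.35 per hour. Forty-eight hours gives us time for expression and a new steady state, and a chase of six to eight hours can resolve that difference. With synthesis unchanged, we expect about twice as much KLF5, so we normalise each chase to its own starting point and the ubiquitin smear to recovered KLF5.

Could four hours of MG132 deplete free ubiquitin and distort the comparison? It can shrink that pool, and UCHL1 binds and stabilises monoubiquitin. But C90S largely retains that binding and behaves like empty vector, while the half-life effect appears without MG132. Depletion is therefore a poor explanation for the pair of results.

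What about the lysate? Deubiquitinases can work within minutes, whereas immunoprecipitation takes hours, so extra wild-type enzyme could trim chains after lysis. Mild detergent can also bring down ubiquitinated partners. Either would have to account for half the smear, and neither would double the half-life in living cells. The matching changes in two lines favour a real reduction in degradative ubiquitination.

We should conclude that overexpressed UCHL1 stabilises KLF5 through its catalytic activity, most likely by reducing its ubiquitination. We have not shown direct cleavage, which matters because UCHL1's active-site loop favours small ubiquitin adducts. Next, we should incubate purified ubiquitinated KLF5 with recombinant wild type, C90S or buffer over a time course, using USP2 as a positive control and ubiquitin-AMC to confirm activity. We would isolate the substrate under denaturing conditions with N-ethylmaleimide, then wash out the inhibitor. Chain loss with wild type but not C90S would support direct action, while no loss would suggest an intermediary or missing cofactor. Knockdown with rescue would then test the endogenous enzyme's contribution.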